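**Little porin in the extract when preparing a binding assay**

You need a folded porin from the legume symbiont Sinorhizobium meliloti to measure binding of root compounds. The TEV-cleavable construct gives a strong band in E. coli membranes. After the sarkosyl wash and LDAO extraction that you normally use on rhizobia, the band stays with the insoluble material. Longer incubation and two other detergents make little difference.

Go back to untreated total membranes and try extracting them without sarkosyl. The wash can lock a recombinant porin into the pellet even if it is harmless in rhizobial preparations. Your result therefore does not demonstrate misfolding, and further work on that pellet may be wasted.

**Confirm the cause.** Give washed and unwashed samples the same detergent, using 5% Elugent or 1% SB3-14. Blot equal shares of each pellet and supernatant, plus the wash itself. Experience with this problem is limited, so change routes only if recovery improves. Run a small TEV digest too, as SB3-14 may extract well yet block cleavage.

**Apply the fix.** Homogenise membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl, 5% (v/v) Elugent and EDTA-free protease inhibitors. Mix overnight at 4 °C, spin for an hour at 100,000 × g, and dilute the supernatant to 1.25% Elugent for nickel binding.

**Check the product.** Expect a dirtier extract, which affinity purification and gel filtration should clean up. Before measuring binding, verify oligomeric state and compare gel migration with and without boiling.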